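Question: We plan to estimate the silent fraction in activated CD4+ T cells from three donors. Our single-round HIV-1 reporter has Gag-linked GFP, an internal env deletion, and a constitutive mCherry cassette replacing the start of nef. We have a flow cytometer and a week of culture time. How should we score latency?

Best answer: A marker that displaces one function can damage others sharing the site. In these reporters, a cassette between the tat/rev coding exons can deplete Tat and Rev, making cells falsely silent. Labs disagree on this, so anyone using that layout should check tat/rev RNA against the parent. But the problem requires an insertion in the intron, and nef begins after both second exons. Yours already has the recommended placement, paid for with Nef.

Score it the standard way. Divide double-positive cells by all mCherry-positive cells, and subtract from one. Read beyond day five, and use the usual dose series to compare donors at equal total infection, since the silent fraction declines with dose.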